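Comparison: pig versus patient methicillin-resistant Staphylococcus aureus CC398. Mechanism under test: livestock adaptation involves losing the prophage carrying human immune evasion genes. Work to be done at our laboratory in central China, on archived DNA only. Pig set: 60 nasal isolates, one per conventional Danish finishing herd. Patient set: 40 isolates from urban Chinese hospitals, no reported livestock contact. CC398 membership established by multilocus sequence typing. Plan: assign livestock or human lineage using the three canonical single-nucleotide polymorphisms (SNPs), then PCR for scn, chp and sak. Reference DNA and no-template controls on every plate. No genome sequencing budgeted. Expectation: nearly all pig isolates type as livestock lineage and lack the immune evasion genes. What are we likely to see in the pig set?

The first concern is geography, since pig MRSA in China is often ST9, and Chinese CC398 need not resemble the European livestock lineage. However, the laboratory's location has no bearing on archived DNA. These pigs are Danish, their isolates are confirmed CC398, and conventional Danish herds are a core population of the lineage that the canonical SNPs were chosen to recognise. Taking one isolate per herd also prevents a single farm from dominating.

Could the pig isolates have regained the prophage? Livestock-lineage strains can reacquire it, particularly during human carriage, so an occasional positive is possible. But its immune evasion products are largely adapted to humans and offer little advantage in pigs, leaving no evident reason for it to be widespread across 60 herds. Because lineage and gene content are assayed separately, an exception would be visible as such.

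A technical concern is that degraded DNA could mimic gene absence. Yet each extract must also amplify for SNP typing, so a failed template would show up as an untypeable isolate. Reference DNA covers assay failure, and no-template controls cover reagent contamination. Testing three genes, including scn, which is shared by the recognised immune evasion cluster types, makes a missed cluster unlikely. Genome sequencing is unnecessary for this question.

Finally, host is confounded with country, and the patient isolates may well belong to the human lineage. The comparison can therefore show a pattern consistent with prophage loss, without establishing that loss caused adaptation. That limits the mechanistic claim but does not alter the prediction for the pigs.

I expect all or nearly all of the 60 pig isolates to type as livestock lineage and to be negative for scn, chp and sak. The work should go ahead as planned.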